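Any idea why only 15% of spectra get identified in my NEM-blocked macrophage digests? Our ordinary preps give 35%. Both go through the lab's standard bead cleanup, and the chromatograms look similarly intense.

My first suspect is a mismatch between the NEM chemistry and your search. Missing cysteine peptides alone would rarely more than halve identifications, though, so NEM may also have reacted elsewhere.

The quickest test is an open search in FragPipe on one NEM file and one ordinary file, comparing mass shifts and missed cleavages.

- The cysteine settings may be wrong. Remove fixed carbamidomethylation and allow variable NEM (+125.048), hydrolysed NEM (+143.058) and, if you used iodoacetamide, carbamidomethyl (+57.021). An unexplained +68.026 on cysteine means NEM is being read against fixed carbamidomethyl.
- NEM may have labelled lysines and N-termini, particularly above pH 7.5 or during long or hot incubations. Look for +125 at those sites and more missed lysine cleavages. Next time, use 20 mM fresh NEM at pH 6.5 to 7 for 30 minutes at room temperature, and remove it before raising the pH. Ethanol drives protein onto carboxylate beads even at pH 6 with NEM present, so bind directly and let the washes remove it.
- Digestion may be poor or the signal may be contamination, especially if the lysis buffer differs. Missed cleavages at both lysine and arginine suggest SDS carryover, so add a wash. Peaks spaced 44 Da apart suggest PEG or Triton-type detergent.

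If none of these fits, split one macrophage lysate and prepare it with and without NEM. Low rates in both would point to the sample or lysis buffer.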